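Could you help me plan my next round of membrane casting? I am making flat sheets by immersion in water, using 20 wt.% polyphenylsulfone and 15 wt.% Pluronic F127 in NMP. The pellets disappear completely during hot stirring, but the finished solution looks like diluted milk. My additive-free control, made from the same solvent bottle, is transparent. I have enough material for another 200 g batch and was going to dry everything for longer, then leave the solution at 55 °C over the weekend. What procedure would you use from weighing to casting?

Skip the weekend at 55 °C and make room in a freezer suitable for solvents. This mixture separates on heating, and at your loading it has two phases all the way from 20 °C to roughly 200 °C, where NMP boils. Even dry ingredients will give haze. Taking it cold and then back to ambient homogenizes it, and separation restarts slowly enough for you to cast. Your existing batch may be recoverable from step 4.

1. Weigh out 40 g of polyphenylsulfone, 30 g of F127 and 130 g of NMP. Stir hard at 120 °C for around 5 hours in a fume hood.
2. Close the flask and degas at 60 °C for around 12 hours. This must be the last time you heat it.
3. Cool it on the bench. It will be cloudy, and any layers should be gently stirred together.
4. Seal it and bring it to about −16 °C. Keep it even if it sets to a gel. There is no established hold time, so begin with one night and pull small samples at intervals to learn how little is enough.
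5. Stand it at 20–25 °C, allowing a few hours initially. Leave the stopper in to exclude condensation, and do not speed things up with a warm bath.
6. Look for a transparent, smoothly flowing liquid without lumps or layers. If it is still hazy, extend the cold period before changing the recipe.
7. Cast without delay, using room-temperature glass and a room-temperature blade, and immerse as usual. The liquid is only metastable, so heating it to thin it or release bubbles could undo your work.
8. Watch a spare vial for returning turbidity to find your working time.

The evidence for this is narrow and mostly visual, and shelf life is unknown. Since your polymer grades may behave differently, try the cycle on a sealed vial first.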